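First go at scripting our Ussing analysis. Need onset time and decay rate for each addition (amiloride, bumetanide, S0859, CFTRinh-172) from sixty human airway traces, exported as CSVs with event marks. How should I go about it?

I'd use Python with pandas, SciPy and matplotlib. Write one function that analyses a single addition, tune it on five varied traces, then freeze the settings and run all sixty.

First standardise units, current sign and event names. Cut a window from each mark to the next, and take the preceding 60 seconds for baseline, drift and noise. Mask the pipetting artefact, usually 5 to 10 seconds.

Define onset as the first time the current falls three noise standard deviations below the extrapolated baseline and stays there for about 10 seconds. From there, fit the unsmoothed data with scipy.optimize.curve_fit, using I(t) = plateau + A*exp(-t/tau), with t measured from onset and tau kept positive. The decay rate is 1/tau. Good starting guesses are the final current, total drop and time to 63% of that drop.

S0859 needs its own rule. In human bronchial cultures it can briefly raise the current first, possibly through calcium-activated chloride channels, delaying apparent onset and distorting tau. Flag those onsets, fit after the transient has passed, and check that tau holds with a later start. If the transient overlaps most of the decline, report only plateau inhibition.

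Amiloride may act within the masked period, so report its onset as an upper limit when it does. The basolateral drugs and CFTRinh-172 usually take minutes. Flag windows shorter than three time constants, and skip fitting responses indistinguishable from vehicle. For other sigmoidal or biphasic curves, use half-time and maximum slope instead.

Save one row per addition with donor, insert, drug, amplitude, onset, rate and flags, and summarise by donor. Also plot every fit over its trace in one PDF, which quickly exposes misplaced event marks.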